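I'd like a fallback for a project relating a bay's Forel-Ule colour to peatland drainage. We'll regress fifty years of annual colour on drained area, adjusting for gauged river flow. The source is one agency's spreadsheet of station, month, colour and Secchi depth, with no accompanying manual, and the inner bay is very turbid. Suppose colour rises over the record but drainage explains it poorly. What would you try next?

Most people would blame wet and dry years, but you already adjust for flow. Before adding predictors, consider that your response comes from matching against standards that nobody has listed. Such a record depends on which answers were available. If the choice expands, the numbers can climb while the thing observed stays the same, and no environmental driver will account for that properly.

Your inner bay is where a restricted choice would bite. Brown water would have been scored too low or left blank, and you could end up crediting some land-use change with a rise that came from the agency's kit. A changepoint test might date that rise, but couldn't explain it.

The Forel-Ule scale is assembled from a blue-to-green Forel set, classes 1-11, and a yellowish-to-brown Ule set, 12-21. Older surveys may have used Forel alone without noting it. So next, plot class counts by year for samples with Secchi depths up to about 2 m, adjusting that cutoff to where Ule classes are common in full-scale years. Each year should have roughly n × p readings of 12 or more, where n is its turbid sample count and p is the full-scale share reaching 12. Almost none, against a large expectation, means the year was probably capped.

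Then compare periods at matched station, season and Secchi depth. A ceiling lifting everywhere at once, with transparency unchanged, points to equipment. Remove the apparently capped periods in full, without waiting for documentary proof, refit from the start of consistent Ule use, and report how much of the rise survives.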